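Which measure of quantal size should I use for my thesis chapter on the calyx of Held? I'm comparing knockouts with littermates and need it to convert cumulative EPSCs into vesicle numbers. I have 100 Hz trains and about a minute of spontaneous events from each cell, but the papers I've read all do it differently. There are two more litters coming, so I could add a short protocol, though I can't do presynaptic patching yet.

Use each cell's own mean spontaneous EPSC amplitude. At the calyx these events are essentially minis even without TTX, and a per-cell value protects you if the knockout changes quantal size. A minute is usually enough, provided it yields about 100 clean events. Use identical detection settings across genotypes, check that the amplitude distribution clears threshold, and correct trains for residual series resistance, which affects large EPSCs far more than minis.

The main weakness is that receptor saturation and desensitization shrink quantal size during 100 Hz trains, especially in young animals, so you will tend to underestimate vesicle numbers. That bias can differ between genotypes if release probability does.

For the remaining litters, record minis and trains as before, then repeat the trains in 1 mM kynurenic acid, leaving 30 seconds between them. Minis become hard to detect in the drug, so multiply the drug-free quantal size by the fraction of the first EPSC that remains. Analyse these cells separately as a check on your main dataset.

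If the knockout desynchronizes release, divide cumulative charge by mean mini charge instead. Variance-mean analysis is better if you suspect that spontaneous and evoked quanta differ, but it needs many stable repeats.

Report cumulative EPSCs in nanoamps alongside the vesicle numbers, so examiners can see whether your conclusion depends on the conversion.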